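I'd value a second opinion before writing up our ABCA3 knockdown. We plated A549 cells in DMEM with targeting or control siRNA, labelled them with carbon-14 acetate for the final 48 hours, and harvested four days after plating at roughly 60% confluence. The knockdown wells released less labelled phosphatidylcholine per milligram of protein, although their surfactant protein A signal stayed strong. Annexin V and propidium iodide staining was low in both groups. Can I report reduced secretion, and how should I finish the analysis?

Yes, you can report it. Weak secretion alongside plentiful surfactant protein A can also appear in A549 monolayers left unsplit for weeks, where metabolism runs down and many cells die, probably through overcrowding. Your wells were four days old and still subconfluent, so that explanation does not apply. The usual comparison with control siRNA is the right one.

For each well, multiply phosphatidylcholine counts per millilitre by the volume of medium, then divide by cell protein. Average the technical replicates and calculate the knockdown-to-control ratio for each independent transfection. Present those ratios with their uncertainty, and confirm that the direction holds when you normalise to cell number.

Show the cellular phosphatidylcholine counts too, since they help readers distinguish reduced production from reduced release. Include your viability results and evidence that ABCA3 was depleted. As with any knockdown, agreement with a second siRNA makes an off-target effect less likely.

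Keep the same harvest day for any repeats. You do not need a series of culture ages to support this conclusion.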